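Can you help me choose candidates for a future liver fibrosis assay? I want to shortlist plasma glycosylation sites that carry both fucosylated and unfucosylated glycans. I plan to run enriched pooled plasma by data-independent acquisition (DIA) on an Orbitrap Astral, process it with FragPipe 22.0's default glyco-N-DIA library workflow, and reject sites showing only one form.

Your shortlist depends on seeing both forms, and that workflow leaves nearly half of the identified glycopeptides out of its library. You could reject a good site because one partner was never sought. Collect DIA with 3 Th windows and search it directly in Byonic, taking up to two precursors per scan from MS1. That roughly doubles the matches relative to the library and quadruples them relative to DIA-Umpire with MSFragger. Byonic misses some library hits, so consult both lists. Shortlist sites where Y ions and monoisotopic assignments support both forms.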